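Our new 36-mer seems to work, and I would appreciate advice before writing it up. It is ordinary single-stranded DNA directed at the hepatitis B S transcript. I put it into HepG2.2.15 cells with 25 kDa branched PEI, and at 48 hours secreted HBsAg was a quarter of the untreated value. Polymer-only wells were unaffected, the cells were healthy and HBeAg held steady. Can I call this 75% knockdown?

Readings like yours can arise from two effects acting together. One is antisense activity. The other comes from the complex of short DNA and branched PEI, which can remove about half of secreted HBsAg without recognizing any target. It spares viability and HBeAg, and it is absent with polymer alone, free oligonucleotide or plasmid complexes. Your checks therefore cannot separate the two.

Repeat the experiment with an irrelevant, unmodified, single-stranded 36-mer, using the same PEI-to-DNA mass ratio and a shared dose series. Dilution alone may not clear the background. At each dose, divide the targeting signal by the control signal and subtract the result from one. Should the control read 50% of untreated, your specific knockdown would be 1 − 25/50, or 50%. Show both percentages too, because this treats the effects as multiplicative. Use your measured control value, since the expected size rests on little evidence.

Then test a different reagent, checking delivery with a fluorescent oligonucleotide. If your 36-mer degrades its target, it should still work and should lower the transcript relative to the irrelevant DNA.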